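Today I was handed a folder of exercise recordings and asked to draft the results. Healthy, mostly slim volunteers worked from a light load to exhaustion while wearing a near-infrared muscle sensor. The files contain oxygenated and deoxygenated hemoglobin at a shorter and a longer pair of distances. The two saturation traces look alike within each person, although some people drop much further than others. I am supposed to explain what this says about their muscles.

I am tempted to treat the matching traces as validation, but what would I see if both were diluted? They could match just as well. The slope calculation removes most of a thin absorber like pigment, whereas millimeters of fat remain in both sampled volumes and change little with effort. Slim volunteers have that much fat.

My first request will be for adipose thickness at each sensor site. Meanwhile, I can compute HbT = HbO + HbR, SmO2 = 100 × HbO/HbT and each fall from light work to exhaustion. I will also compute 100 × (HbT_long − HbT_short)/HbT_short, since a positive value would point to hemoglobin-rich muscle beneath fat.

Then I will plot and fit fall = a + b × thickness for each pair, with a confidence interval on b. If b is negative and neither sex nor fitness explains it, I will write "probably attenuated" and adjust comparisons for thickness. I still won't know the true muscle fall. A flat slope over a narrow range would prove little, and if nobody can supply thicknesses, I must say that fat's contribution is unknown.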